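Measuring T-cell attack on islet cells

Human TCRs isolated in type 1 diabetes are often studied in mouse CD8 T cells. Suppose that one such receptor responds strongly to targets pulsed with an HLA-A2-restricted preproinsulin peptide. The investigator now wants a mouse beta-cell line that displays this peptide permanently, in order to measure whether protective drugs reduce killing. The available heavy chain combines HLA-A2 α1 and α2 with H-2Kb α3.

A killing signal arises when the TCR recognizes peptide in the human groove, helped by mouse CD8 binding α3. Permanent display can be obtained by fusing peptide, β2m and heavy chain into a single-chain trimer, but attachment does not ensure recognition. With this chimera, mouse β2m plus either Y84A or a Y84C disulfide trap can yield no killing whatever. Expressing whole preproinsulin is also uncertain, because mouse cells may process or load the epitope poorly.

Begin with human β2m, native tyrosine 84 and H74L, in mature numbering. The order is human β2m leader, epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain.

Before adding drugs, verify the T cells on pulsed cells bearing the untethered chimera. Then stain the engineered line for human β2m and require killing above that of an irrelevant-epitope trimer. The design has narrow support, drawn from tumor cells, and which feature restores recognition is unknown. If the beta cells are ignored, alter β2m species and groove residues separately.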